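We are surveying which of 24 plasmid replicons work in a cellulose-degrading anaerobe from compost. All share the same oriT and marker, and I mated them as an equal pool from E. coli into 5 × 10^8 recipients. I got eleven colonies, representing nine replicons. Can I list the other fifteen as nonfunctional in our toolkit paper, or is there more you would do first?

That list would probably condemn working replicons, since eleven colonies cannot represent 24 plasmids. For a 95% chance of seeing all k equally transferable constructs, you need about k × ln(20k) independent transconjugants, which is roughly 150. At your rate of about 2 × 10^-8, that means some seven billion recipients. Allow more for pool imbalance and siblings.

You may be able to reduce that by stressing the recipient, although the useful stress depends on the organism. Ethanol is the first choice for Fusobacterium animalis, where defaulting to heat could sacrifice about three quarters of the attainable efficiency. Even there the evidence is sparse, so check your isolate as follows.

1. Split several independent cultures into an untreated control, 15 minutes in 12% (vol/vol) ethanol, and 15 minutes at 42°C.
2. Wash every portion before introducing donor, and mate them identically.
3. Take viable counts before and after treatment, easing the dose if many cells die.
4. Scale up the condition with the most transconjugants per mating.

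Genotype the resulting colonies, and test any replicon still absent on its own.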